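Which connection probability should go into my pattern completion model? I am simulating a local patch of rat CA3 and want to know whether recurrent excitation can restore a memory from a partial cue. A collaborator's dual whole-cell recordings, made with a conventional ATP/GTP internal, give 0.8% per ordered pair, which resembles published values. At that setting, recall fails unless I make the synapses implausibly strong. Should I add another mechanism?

First have your collaborator repeat the measurement with ATP and GTP left out of the pipettes. Approaching pipettes leak internal solution, and these nucleotides may silence connections before recording starts. Clean recordings can then show 1% or less where nucleotide-free patching or voltage imaging would show 4–5%. Published values obtained with similar solutions may share the bias.

1. Interleave standard and nucleotide-free internals in separate slices, matching age, temperature, subregion and cell spacing. Allow roughly 500 tested directions per condition. Limit pressure and repeated approaches, and monitor rundown.
2. Compute connections divided by tested directions for each solution, then their ratio, with intervals that account for clustering by animal. A clearly higher rate without nucleotides indicates masking.
3. Fill and reconstruct the cells. Frequent axon-to-dendrite contacts in unresponsive pairs argue against severed axons, although not every contact is a synapse.
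4. If possible, check without pipettes. Image a sparse, soma-targeted voltage indicator at 1 kHz and room temperature. Use only cells with at least ten spontaneous spikes, as both sources and targets. Average each target around the source's spikes and normalise to the target's own spike height.
5. Accept responses that start within about 2 ms, rise fast and decay slowly. Drop noisy directions and those with optical cross-talk, common within 50 µm, from numerator and denominator alike. Confirm that responses are absent in unconnected neighbours and disappear under AMPA receptor blockade. Weak connections will still be missed.

Meanwhile, run your model at 0.05 per ordered pair, which is probably an underestimate, and sweep from 0.01 to 0.15 before adding anything.

The nucleotide effect rests on limited evidence from one laboratory, so its size is uncertain, and spill is an unproven explanation. Imaging also samples active cells under different conditions. Your collaborator's comparison will show whether masking matters in their slices.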